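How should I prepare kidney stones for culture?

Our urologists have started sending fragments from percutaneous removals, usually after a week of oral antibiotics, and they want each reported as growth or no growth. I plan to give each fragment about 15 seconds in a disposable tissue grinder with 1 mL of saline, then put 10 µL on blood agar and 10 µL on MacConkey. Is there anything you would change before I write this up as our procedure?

Best answer: I would swap the grinder for a bead beater. Your plate samples 1% of the suspension, and colonized stones may give only a few colonies, so leaving cells inside coarse chips can turn a positive into a blank. Brief grinding might miss roughly a quarter of positives, although that estimate is provisional.

Put the fragment, metal beads and 1 mL of sterile buffer in a reinforced tube. Beat once for 15 seconds at about 8,000 rpm, then plate and identify even single colonies. Such a short run seems to free more organisms than it kills. You can check this on split stones of matched mass.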